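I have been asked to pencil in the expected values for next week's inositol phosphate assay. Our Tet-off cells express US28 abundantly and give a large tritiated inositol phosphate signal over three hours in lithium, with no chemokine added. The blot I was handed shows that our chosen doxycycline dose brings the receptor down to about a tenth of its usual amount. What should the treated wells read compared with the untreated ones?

My first impulse is to write 10%, but that assumes every receptor molecule adds equally to the output. US28 is so active without ligand that a small amount probably comes close to saturating the pathway, leaving most of the protein spare. I will therefore predict about half the untreated signal above background. Even at a dose that erases the band, I should be ready for substantial activity. The estimate rests on limited evidence, so I will check it by measuring protein and signal across a doxycycline series, with receptor-negative cells defining background.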